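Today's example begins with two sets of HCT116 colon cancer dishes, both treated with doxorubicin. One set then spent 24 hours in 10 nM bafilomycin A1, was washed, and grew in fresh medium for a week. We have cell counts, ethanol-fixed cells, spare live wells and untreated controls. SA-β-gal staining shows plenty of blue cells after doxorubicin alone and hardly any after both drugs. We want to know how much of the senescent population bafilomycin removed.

First, take SA-β-gal out of your definition of senescence. It reports a lysosomal enzyme, and a day of bafilomycin can leave the stain nearly blank a week after washout in cells that otherwise still look senescent. Even a multi-marker score will show false clearance if it requires blue cells.

Instead, give the spare wells EdU for 24 hours and count cells that are enlarged, p21-positive and EdU-negative. Put the size and p21 cutoffs at the untreated 95th percentile.

Next, stain the fixed cells with propidium iodide and RNase, locate 2C using the untreated sample, and find the fraction of intact single cells above 4C. Multiply by cells per dish and report both numbers, because delayed diploid regrowth can raise the fraction by itself. Ploidy is only a proxy and misses cells arrested at 2C or 4C.

The evidence comes mainly from one colon line at one dose, so check that your imaging score broadly matches the stain after doxorubicin alone. If only the stain collapses after bafilomycin, suspect the assay.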